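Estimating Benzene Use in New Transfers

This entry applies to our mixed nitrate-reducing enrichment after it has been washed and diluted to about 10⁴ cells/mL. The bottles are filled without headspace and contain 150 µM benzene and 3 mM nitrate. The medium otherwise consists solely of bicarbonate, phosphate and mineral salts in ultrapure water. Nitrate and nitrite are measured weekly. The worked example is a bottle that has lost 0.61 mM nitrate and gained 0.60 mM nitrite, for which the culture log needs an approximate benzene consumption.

1. Check the recipe for other electron donors. In dilute transfers containing vitamins or other organic additives, nitrite can build up before benzene is touched, apparently because other community members use those first. Here the cells are washed and benzene is the only organic compound supplied, so the ordinary conversion applies.
2. Compare nitrite formed with nitrate lost, because the conversion assumes that reduction stops at nitrite. The values of 0.60 and 0.61 mM agree.
3. Divide nitrite by 15 for the lower estimate. Benzene releases 30 electrons and each nitrite formed takes two, so 600 µM corresponds to 40 µM benzene.
4. Divide by about 10 for the upper estimate, because growing cells put some benzene into biomass. This gives 60 µM.
5. Log about 40–60 µM consumed and 90–110 µM remaining. Mark the entry as calculated from nitrite, so that readers know its precision.
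6. Repeat the comparison in step 2 each week. If nitrite falls behind nitrate loss, measure benzene by gas chromatography, since the conversion would then read low.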